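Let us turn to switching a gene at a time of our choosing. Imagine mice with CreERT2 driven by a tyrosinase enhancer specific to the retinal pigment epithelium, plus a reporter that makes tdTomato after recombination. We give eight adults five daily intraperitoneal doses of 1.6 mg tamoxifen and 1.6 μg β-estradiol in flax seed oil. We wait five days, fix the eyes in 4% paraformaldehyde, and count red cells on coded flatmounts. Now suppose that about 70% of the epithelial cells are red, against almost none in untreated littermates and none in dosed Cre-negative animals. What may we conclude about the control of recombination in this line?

We begin with the controls. Untreated littermates have carried both the recombinase and the reporter all their lives, and because recombination is permanent, any leak would have accumulated as red cells. We see almost none, so the enzyme is held well in check. Dosed Cre-negative animals have no red cells, so we know that the signal requires Cre and is not fluorescence caused by the treatment or fixation.

We might pause over the β-estradiol, since CreERT2 is built from an oestrogen receptor. Could it be throwing the switch? For that, the ligand-binding domain would have to respond to the natural hormone at this dose. Yet ERT2 carries mutations that make it largely insensitive to oestradiol while leaving it highly responsive to 4-hydroxytamoxifen, the active metabolite of tamoxifen. We are also giving only a thousandth as much oestradiol as tamoxifen by mass. A very poor ligand at so small a dose cannot plausibly account for recombination in most of the epithelium, and we can set it aside.

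The five-day wait gives tdTomato time to accumulate, and coded flatmounts keep our expectations out of the count. We may therefore conclude that recombination in this line is tightly controlled and induced by tamoxifen. There is very little background without the drug, and a five-day course in adults switches on the reporter in about 70% of retinal pigment epithelial cells.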